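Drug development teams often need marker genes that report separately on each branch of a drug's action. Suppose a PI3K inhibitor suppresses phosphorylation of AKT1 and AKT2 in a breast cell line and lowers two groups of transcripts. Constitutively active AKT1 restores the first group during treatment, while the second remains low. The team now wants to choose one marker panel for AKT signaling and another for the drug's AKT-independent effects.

The second group cannot yet serve as an AKT-independent panel. AKT2 remained inhibited during the rescue, and it may control transcripts that AKT1 does not. Before choosing markers, deplete AKT1 and AKT2 individually, verify selectivity, and measure both groups. Deplete them together if neither matters alone. Also test their shared activator, PDK1, remembering that it has other substrates, and apply two different pan-AKT inhibitors. Transcripts that follow AKT2 belong in the AKT panel. Reserve the other panel for drug-responsive transcripts that stay unchanged when the whole family is demonstrably inhibited.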